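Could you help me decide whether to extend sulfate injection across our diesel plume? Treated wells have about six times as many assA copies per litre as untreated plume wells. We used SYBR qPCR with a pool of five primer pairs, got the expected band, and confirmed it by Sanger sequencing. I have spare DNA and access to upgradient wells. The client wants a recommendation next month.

Your recommendation rests on that sixfold difference, so test it first. Sulfate changes the community, including the unrelated DNA your primers might amplify. SYBR counts those products too. They can share the target's band while each is too rare to disturb a Sanger read.

1. Assay uncontaminated upgradient wells. Values near theirs do not show enrichment.
2. Deep-sequence treated, untreated and upgradient products, putting adapters on every primer and keeping the pool's proportions.
3. Merge, quality-filter and cluster reads at 97% identity, then search a general nucleotide database. Screen at 70% identity and coverage against known assA, read the annotations, and check candidates in a tree with verified references and pyruvate formate lyase.
4. Multiply each count by target reads divided by total filtered reads, with and without unresolved reads as target. This tests sensitivity only, since library preparation shifts proportions.

If target fractions are low or the difference disappears, redesign primers around confirmed local sequences and retest before advising expansion. If it holds, seek supporting alkylsuccinate measurements, because genes show only potential.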